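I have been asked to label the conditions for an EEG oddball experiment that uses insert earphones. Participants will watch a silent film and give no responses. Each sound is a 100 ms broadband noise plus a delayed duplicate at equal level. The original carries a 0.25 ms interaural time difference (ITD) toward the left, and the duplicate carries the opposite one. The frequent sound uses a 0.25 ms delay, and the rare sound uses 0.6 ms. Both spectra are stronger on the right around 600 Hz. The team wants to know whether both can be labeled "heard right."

What catches my eye is that the delay equals the ITD only in the frequent sound. The two conditions could therefore land on opposite sides, despite agreeing at 600 Hz.

For delay D and ITD magnitude T, I need the left gain, 2|cos(πf(D+T))|, and the right gain, 2|cos(πf(D−T))|, at every frequency f the inserts deliver. In the frequent sound, the right gain is always 2, so the left never exceeds it. I predict right.

In the rare sound, the left ear has a notch near 590 Hz, but the right has one near 1,430 Hz, and the imbalance keeps reversing. I expect little net pull from level, which leaves timing. Although its long-term average looks neutral, the ITD tends to favor the original whenever a cochlear band's envelope is growing. Emphasis on those moments is a plausible, unproven reason why the lead wins throughout an overlap. I predict left.

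Any EEG mismatch response could thus partly reflect a change of side. Before fixing the labels, I will verify that the inserts deliver a broad spectrum and collect left-or-right judgments through them.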